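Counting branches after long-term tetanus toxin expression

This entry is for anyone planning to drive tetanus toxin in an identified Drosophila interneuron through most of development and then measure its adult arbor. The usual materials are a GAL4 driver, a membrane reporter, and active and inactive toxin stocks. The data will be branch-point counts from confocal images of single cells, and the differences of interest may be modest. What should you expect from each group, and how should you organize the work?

Expect inactive-toxin arbors to look broadly normal, but don't assume that their counts are. The inactive line IMPTNT-V can slightly alter branching in the adult CSD interneuron. The evidence is thin, and the cause, size and direction are unknown. For other neurons, other stocks or briefer expression, treat this only as a risk to check.

1. Decide what you will claim. Active versus inactive toxin is enough to detect a large effect, or to ask what intact toxin does beyond a nearly identical protein.
2. For a small effect, a null result or an exact effect size, add reporter-only flies with the same driver and reporter. This is the key step, because a control that shifts along with the treatment shrinks the difference, and two groups cannot reveal that.
3. Rear the genotypes together and score them blind, so that conditions and expectations don't create a difference.
4. Count dendritic and terminal branch points separately in singly labeled cells, because active toxin can move them in opposite directions.
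5. Report all three pairwise differences with confidence intervals. Apply no correction to the control, since there is no established shift to subtract.
6. If the controls differ, examine reporter brightness, a backcrossed stock and an unrelated transgene. These address visibility of fine branches, genetic background and general effects of expression, and they come before any claim of residual activity.
7. Before crediting a phenotype to lost activity, also silence the cell with UAS-EGFP-Kir2.1. The two tools need not agree in every compartment.
8. Use the interval between the two controls to plan later work. If it excludes every shift that would matter, use the inactive control alone for that neuron, driver and readout. If it does not, keep both.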